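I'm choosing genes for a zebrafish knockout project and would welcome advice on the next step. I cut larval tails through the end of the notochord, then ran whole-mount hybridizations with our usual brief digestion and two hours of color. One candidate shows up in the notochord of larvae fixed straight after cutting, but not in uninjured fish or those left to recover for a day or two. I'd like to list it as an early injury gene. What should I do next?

First make sure you can detect it in a closed notochord. Cutting lets reagents in and healing shuts them out again, which could create your whole pattern.

Rebuild the assay around the recovered larvae. I would borrow the Xenopus conditions: digest with proteinase K for 15 minutes, wash for 10 minutes at a time in PBS with 0.2% Tween, and leave in BM Purple with levamisole for about 24 hours. Two blank hours tell you little. These settings have modest support even in frogs, so titrate the enzyme from 10 µg/mL at room temperature, checking that the healed tips survive. Cut development short if matched sense larvae turn purple. Carry fresh amputees through both protocols as positives, and let them overstain if necessary.

Also fix some uninjured fish, then snip their tails. If antisense alone stains those notochords, the RNA predates injury.

Before committing to a knockout, verify the timing with a reporter or hybridization on sections. Whole-mount intensity may remain biased even when every group stains.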